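Staining fetal mouse ovaries for TEX14 gives the false impression that germ cells become more connected with age. This protein accumulates slowly on bridges that already join the cells, so the youngest bridges often go uncounted.

A blank antibody blot after enzymatic sugar removal can equally be mistaken for protein loss. The protein remains, but a changed amino acid possibly prevents binding. In each case, a difference in form masquerades as a difference in quantity.

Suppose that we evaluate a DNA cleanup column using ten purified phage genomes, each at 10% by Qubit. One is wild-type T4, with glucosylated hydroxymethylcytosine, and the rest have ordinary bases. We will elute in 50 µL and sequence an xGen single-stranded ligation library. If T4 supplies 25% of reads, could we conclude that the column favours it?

The baseline comes from one probe applied to unlike molecules, and any that it recognises badly start out undercounted. Like young bridges or altered protein, T4 is probably more abundant than its signal suggests, so the column could be blamed for an excess already present.

Qubit seems to register only a third of T4 DNA, probably through dye interference. Unlike multiple displacement amplification, which severely depletes it, ligation returns roughly two to three and a half times its nominal share.

1. Measure RNA-free stocks by absorbance and Qubit.
2. Divide T4's absorbance-to-Qubit ratio by the typical ordinary ratio.
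3. Multiply its nominal mass by that factor and renormalise. A factor of three predicts 25%.
4. Sequence untreated pool before attributing any enrichment to the column.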